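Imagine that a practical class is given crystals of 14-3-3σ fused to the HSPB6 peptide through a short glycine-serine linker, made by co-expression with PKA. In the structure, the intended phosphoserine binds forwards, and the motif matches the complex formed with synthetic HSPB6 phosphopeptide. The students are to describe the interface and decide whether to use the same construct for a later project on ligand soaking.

Question 1. Can the students take the bound peptide to be the HSPB6 motif?

Answer. Yes. Misassignment is a concern when a tethered peptide is modeled by analogy into unclear density, where an apparently phosphorylated linker serine might be lying backwards in the groove. Here the intended phosphoserine binds forwards and agrees with the synthetic peptide complex, which has no linker at all. The usual reading is correct, and the students can go straight to the interface.

Question 2. How should they describe that interface?

Answer. They should first display the 14-3-3σ dimer with its bound motifs, generating symmetry mates if these are needed to complete the assembly. They should label the peptide with native HSPB6 residue numbers so that readers can relate it to the full-length protein.

Next, they should list the phosphate's contacts with the conserved basic residues and tyrosine of the pocket. They should then work along the peptide, recording backbone hydrogen bonds and side-chain packing, with distances for the polar contacts. Disordered residues stay out of this list. Finally, they should prepare a figure of the motif in the groove and state in the methods that the peptide was fused to the protein.

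Question 3. Should they change the construct before the soaking project?

Answer. No. Leaving serines out of a linker is a precaution for constructs that are still being designed. An existing fusion that binds correctly should be kept, and the presence of a linker serine or PKA is no reason to remake it.

They should express and purify the protein as before, grow crystals under the established conditions, soak in the ligands and collect diffraction data. They can then look for ligand density in ordinary difference maps, using the present HSPB6 fusion structure as their starting model.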